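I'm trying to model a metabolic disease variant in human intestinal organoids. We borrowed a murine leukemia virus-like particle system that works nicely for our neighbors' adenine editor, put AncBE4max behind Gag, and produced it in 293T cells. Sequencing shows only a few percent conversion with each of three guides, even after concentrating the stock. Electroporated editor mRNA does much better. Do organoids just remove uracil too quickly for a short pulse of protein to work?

They might, but first find out whether your particles carry enough editor. The borrowed plasmid probably retains native Gag codons, which can limit production of the whole fusion. Your mRNA bypasses Gag, your neighbors' enzyme may need little cargo, and concentrating a stock puts no more editor into each particle.

Have the fusion's Gag resynthesized with human codons, keeping its amino acids, the rest of the construct and the helper unchanged. Make both versions in parallel, using 1,125 ng fusion, 3,375 ng helper, 400 ng envelope and 4,400 ng guide plasmid per 75 cm² flask. Measure Cas9 and p30 by ELISA and compare their ratio. Cargo could roughly double. Then run dose curves and compare the stocks guide by guide at equal p30.

More cargo with more editing means you were short of editor. If cargo is unchanged, check fusion expression and titrate fusion against helper. If cargo improves but editing doesn't, pursue uracil repair, along with guide loading, release and deaminase activity. The benefit is unproven in organoids, so run this small test before scaling up.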